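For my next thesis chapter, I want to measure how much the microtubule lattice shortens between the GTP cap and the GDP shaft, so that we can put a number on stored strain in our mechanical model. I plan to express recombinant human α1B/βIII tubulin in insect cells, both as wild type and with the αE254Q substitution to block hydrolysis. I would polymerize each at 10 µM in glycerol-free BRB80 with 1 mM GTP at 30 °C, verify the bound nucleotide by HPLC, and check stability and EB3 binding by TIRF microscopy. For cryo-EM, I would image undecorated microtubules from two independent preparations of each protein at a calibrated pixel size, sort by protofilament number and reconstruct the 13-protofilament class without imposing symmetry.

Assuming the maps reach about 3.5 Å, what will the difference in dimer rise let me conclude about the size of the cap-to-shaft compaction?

Your subtraction changes two things at once, the nucleotide and residue 254, and your model needs the effect of the nucleotide alone.

The measurement itself looks sound. You can determine a repeat distance much more finely than the nominal resolution, so 3.5 Å is no obstacle to seeing a shift of an ångström or two. Calibration handles scale, sorting avoids mixing protofilament numbers, and reconstructing without symmetry respects the seam. With no decorating protein or glycerol, neither can push the lattice into another spacing.

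What concerns me is where the substitution sits. E254 reaches across the interface between dimers to the nucleotide of the neighbouring β subunit, and that is the very interface whose shortening you want to measure. Glutamine is close in size, but it removes a charge and changes hydrogen bonding there. The mutant could therefore settle at a longer or shorter spacing than a real cap, or even compact with GTP still bound. If the true change were 2 Å, a mutational shift of half an ångström would alter your strain by a quarter and your elastic energy by roughly half.

Your controls would not reveal that. HPLC tells you that GTP is retained, and stability tells you that the lattice holds together. EB3 binding is encouraging, but it responds to twist and the local binding pocket as well as spacing, so it cannot certify the rise. Two preparations would simply reproduce the same bias.

I cannot say whether E254Q actually distorts the spacing, but I am confident this design cannot tell you. You could conclude how much the E254Q GTP lattice differs from the wild-type GDP lattice. That would not even be a bound on native compaction, and finding no difference would not show that the cap is already compact.

So keep the comparison, but add a chemically different substitution, such as E254A, and wild type polymerized with GMPCPP, imaged identically. Each is an imperfect mimic, but agreement among all three would make a reasonable case for using the shared value as an estimate. If they disagree, run the model across their spread and report the native compaction as unresolved.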